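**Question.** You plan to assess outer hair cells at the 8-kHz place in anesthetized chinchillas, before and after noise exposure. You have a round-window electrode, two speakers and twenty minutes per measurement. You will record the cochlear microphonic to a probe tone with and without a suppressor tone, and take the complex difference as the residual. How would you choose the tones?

**Model answer.** The electrode delivers one sum from many sources, which need not act in step. Whenever contributions have opposite signs, large parts can leave a tiny total. A fungal pellet score behaves this way when recovering pellets become rounder but more ragged: the changes offset each other, and the score stays flat.

Here the parts are hair cell currents. A suppressor close to the probe selects cells at the probe's traveling-wave peak, where phase rotates rapidly and neighbors largely cancel. Healthy cells could therefore give a baseline too faint to reveal later damage. With a 4-kHz probe, this residual is about 18 dB below the probe-alone response.

A suppressor about an octave higher selects more basal cells, whose currents add nearly in phase, leaving a residual only about 8 dB down. Because that residual reports on the suppressor's place, I would put the suppressor at 8 kHz and 55 dB SPL, and the probe near 3.8 kHz and 30 dB SPL. Before exposure, I would confirm that it clears the noise by 6 dB.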